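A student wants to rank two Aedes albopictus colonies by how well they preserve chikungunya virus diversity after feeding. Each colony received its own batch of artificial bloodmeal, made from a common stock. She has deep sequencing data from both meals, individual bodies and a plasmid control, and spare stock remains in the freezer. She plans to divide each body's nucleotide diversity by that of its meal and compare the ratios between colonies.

Question 1. Why could the ratios differ even if the colonies behave identically?

Each colony has its own denominator. RNA in one batch of blood may acquire oxidized guanines, which pair with adenine during copying and yield rare G>U calls. This can raise apparent input diversity severalfold, making that colony seem to preserve less. Enzymatic fragmentation cannot prevent damage that has already happened, and the plasmid cannot reveal it because it never touched blood.

Question 2. What should she examine before dividing?

The decisive check is a comparison of substitution spectra across both meals and the bodies. She should call variants separately at matched depth, retain rare calls and use the plasmid to estimate background error. For all twelve types, in genome orientation, she needs a variant count and a rate. The G>U rate, for example, is the number of T bases read at consensus G sites divided by total depth at those sites. It must not be pooled with C>A.

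She should also plot variants along the genome, colored by type. Scattered, rare G>U enriched only in a meal suggests damage, whereas enrichment everywhere suggests a common cause such as library preparation.

Question 3. How should the findings change her ranking procedure?

With comparable spectra, she can proceed as planned. If one meal is affected, she should use the other as the baseline or sequence the frozen stock. Should neither work, she can exclude G>U in the frequency range showing the excess from meals and bodies, labeling those calls uncertain because some may be real.

Finally, she should calculate per-site diversity, approximately 1 − Σp² for allele frequencies p, with and without G>U in every sample, and repeat any metrics based on raw counts. These precautions rest on limited evidence, and oxidation is only inferred, so she should check that the meals agree better and see whether the ranking holds.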